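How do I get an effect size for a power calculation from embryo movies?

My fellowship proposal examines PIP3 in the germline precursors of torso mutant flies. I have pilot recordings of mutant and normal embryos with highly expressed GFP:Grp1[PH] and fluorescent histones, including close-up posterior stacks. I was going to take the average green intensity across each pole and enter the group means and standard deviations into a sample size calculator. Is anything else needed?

Change the measurement first, or your effect could have the wrong sign. Torso loss can leave this sensor concentrated over an even broader polar area, perhaps through off-target lipid binding. For every bud, compute mean membrane intensity over mean cytoplasmic intensity, then build one averaged trace per embryo. Synchronize the traces at cycle 10 metaphase and take your means and standard deviations there, since the gap may be absent a couple of minutes before. Support for this window is modest, so examine your own traces and budget conservatively.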